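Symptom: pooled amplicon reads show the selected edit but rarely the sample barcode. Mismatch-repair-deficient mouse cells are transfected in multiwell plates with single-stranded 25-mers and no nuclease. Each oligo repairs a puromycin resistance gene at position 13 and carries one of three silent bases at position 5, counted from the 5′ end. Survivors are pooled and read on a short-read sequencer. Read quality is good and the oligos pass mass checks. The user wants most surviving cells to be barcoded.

**Likely cause:** An endonuclease apparently clips off the first six to eight nucleotides after annealing, taking the barcode with them. Deeper sequencing cannot recover a base that never entered the genome.

**Fix:** Reorder each oligo with phosphorothioate at exactly three linkages, 5–6, 6–7 and 7–8. Keep the barcode as ordinary DNA and make position 13 a locked nucleic acid. The block must begin directly on the barcode's 3′ side. Expect a large majority of edits to retain it there, roughly half with the block three bases further inward, and no gain from protecting the 5′ terminus.

**Check:** Run old and new oligos in separate, generously seeded wells, because the outer mismatch reduces yield. Measure resistant colonies per cell and p, the fraction of corrected reads with the barcode, then compare their products. If you need clones, choose n so that Binomial(n, p) meets your target with 95% probability.

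**Limits:** These expectations rest on one locus and position, so check each barcode. They are not established for repair-proficient cells or nuclease-cut targets.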